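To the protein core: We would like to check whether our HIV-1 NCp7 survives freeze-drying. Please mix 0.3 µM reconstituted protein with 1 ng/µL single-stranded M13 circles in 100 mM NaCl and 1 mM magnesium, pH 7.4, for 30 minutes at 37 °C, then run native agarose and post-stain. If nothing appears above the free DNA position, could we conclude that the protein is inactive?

Reply: Your test reads binding from the speed of a long, floppy molecule, whose shape the binder can change. Anything that ties distant parts of a loose coil together makes it smaller, and easier passage through the pores can outweigh added mass and lost charge.

M13 is such a coil, and NCp7 supplies the ties. You have about 3 µM nucleotides, or one protein per ten, which is close to maximal compaction. Fully active protein could therefore leave the upper lane empty, and you would reject a good storage method.

On dilute circles with magnesium, near-saturating NCp7 makes DNA run faster than free DNA. Smears and well signal come from a separate aggregation step, encouraged by higher concentrations or excess protein, so we won't require them as proof of activity. We propose titrating dried and undried protein from zero to 0.6 µM, on a 25 cm, 1% gel in 0.5× TBE at 3 V/cm for 17–18 hours. If activity survives, both should move the band progressively forward over the same range.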